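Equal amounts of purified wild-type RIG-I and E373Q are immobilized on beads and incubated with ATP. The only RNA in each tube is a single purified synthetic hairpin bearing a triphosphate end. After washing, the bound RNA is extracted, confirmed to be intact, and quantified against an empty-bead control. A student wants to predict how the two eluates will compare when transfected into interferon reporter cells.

An eluate's activity depends on how much RNA it contains and what fraction of that RNA is stimulatory. In infected cells, the fraction can collapse for E373Q, apparently because the protein cannot release abundant host RNA and so misses viral ligands. These tubes contain just one RNA species. Nothing can take its place on the protein, and ordinary proportional reasoning applies.

Let s be the hairpin's activity per nanogram, and let m be the recovered mass after subtracting the empty-bead value. Total recovered activity is s × m. Extraction removes the protein, and both eluates contain the same intact molecule, so s is the same for both. It cancels in the comparison:

Total activity ratio = m(E373Q) / m(wild type).

Equal masses should therefore stimulate equally. Equal volumes should give background-subtracted signals in proportion to their RNA concentrations, provided that the reporter responds linearly.

The student can go ahead with a mock transfection and a hairpin standard curve, choose doses within the linear range, and use RNA yield as the measure of ligand capture.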